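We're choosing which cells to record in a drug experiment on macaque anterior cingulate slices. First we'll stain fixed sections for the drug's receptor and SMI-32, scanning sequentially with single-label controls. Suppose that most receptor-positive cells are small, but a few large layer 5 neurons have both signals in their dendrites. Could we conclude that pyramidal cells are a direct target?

Most people would ask about bleed-through, which your scanning and controls cover. My concern is that one stain would decide the identity of a few exceptional cells. A labelling rule that usually holds can admit strangers in a particular tissue. In flies, a method for lighting up mutant lineages works well in wing discs but also lights nonmutant brain lineages, probably through epigenetic silencing.

Your strangers would be large multipolar neurons, probably interneurons, whose dendrites also take up SMI-32. You could spend scarce slices recording pyramidal cells that lack the receptor.

Leave the cells unclassified, without even "putatively pyramidal", until you have done two things. Reconstruct them in confocal stacks, requiring a pyramidal soma and a main dendrite heading toward the pia. Then stain cingulate sections for the receptor and the independent principal-cell marker neurogranin, keeping the receptor protocol constant, because weaker staining could hide overlap.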